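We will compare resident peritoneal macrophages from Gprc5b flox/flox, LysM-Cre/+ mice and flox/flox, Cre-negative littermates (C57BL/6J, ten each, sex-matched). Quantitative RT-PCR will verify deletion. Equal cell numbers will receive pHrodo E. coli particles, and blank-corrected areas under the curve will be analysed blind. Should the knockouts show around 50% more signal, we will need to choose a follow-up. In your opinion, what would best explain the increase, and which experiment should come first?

I first wonder about LysM-Cre itself, since only the knockouts carry it and it disrupts one Lyz2 copy. At most, that roughly halves an abundant enzyme acting mainly on digestion after uptake. Heterozygous Cre is generally well tolerated, so a 50% gain from it seems unlikely. Cre-only mice can wait.

Next I compare rates, because pHrodo reports both uptake and acidity. Engulfment takes minutes and acidification roughly 10 to 30 minutes, against a typical recording of one to several hours. Faster acidification would mostly lift the early curve. A sustained 50% gain would require substantially more acidic phagosomes, although control phagosomes should already approach pH 5, where the dye's response is flattening. Particle depletion or full cells would tend to shrink the difference.

My best explanation is therefore greater uptake per cell because GPRC5B normally restrains phagocytosis, plausibly by supporting an inhibitory pathway such as prostaglandin E2 signalling through EP2 and cAMP. I would first confirm uptake by counting internalized particles with a pH-insensitive label at about 15, 30 and 60 minutes, quenching external fluorescence and gating on F4/80-high cells. If the increase holds, I would compare cAMP responses and suppression of uptake by an EP2 agonist between genotypes.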